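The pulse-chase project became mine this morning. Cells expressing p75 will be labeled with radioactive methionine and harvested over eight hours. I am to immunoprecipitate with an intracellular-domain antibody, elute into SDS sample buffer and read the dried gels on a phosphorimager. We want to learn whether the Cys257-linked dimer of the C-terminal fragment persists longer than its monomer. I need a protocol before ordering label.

Both forms have to leave the beads and migrate as distinct bands, which makes the elution buffer my key decision. Reductant-free buffer sounds safest for a disulfide. Yet p75-CTF prepared that way can spread along the lane with little monomer remaining, probably owing to aggregates. A phosphorimager cannot put those counts back, and I could mistake missing monomer for turnover.

I'll elute with 1% β-mercaptoethanol, a fifth of the normal strength. The bond between the transmembrane segments should hold while the smear clears. I'll also include 10 mM iodoacetamide and protease inhibitors during cold lysis, although blocking thiols does not guarantee clean lanes. Early harvests must not sit longer in elution buffer than late ones, and all need equal heating.

I know of no published titration behind this dose. Before using isotope, I'll blot an unlabeled precipitate split among 0%, 1% and 5%, skipping wells because reductant diffuses. Lost dimer means using less, and lingering smear means slightly more. The dimer should also disappear with full reduction and be missing from C257A cells.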